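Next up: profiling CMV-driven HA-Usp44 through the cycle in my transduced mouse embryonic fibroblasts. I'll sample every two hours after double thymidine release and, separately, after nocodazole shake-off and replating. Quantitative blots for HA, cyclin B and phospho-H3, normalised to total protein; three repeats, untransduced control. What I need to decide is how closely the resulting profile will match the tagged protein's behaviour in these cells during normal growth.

The main question is whether the arrests create changes that cycling cells would not show. Thymidine causes replication stress while protein synthesis continues, and nocodazole prolongs a mitosis that normally lasts under an hour. Either could shift HA-Usp44 levels, particularly in the first samples. However, your two methods cover each other's weak points. Thymidine-released cells enter mitosis without a spindle poison, and shake-off cells reach S phase without a replication block. To produce a false shared profile, two different stresses would have to cause the same change at the same cycle stage, at quite different times after release. That is unlikely.

Loss of synchrony is more certain, but mainly affects resolution. Fibroblasts drift apart after release, and some fail to resume cycling. As a rough example, a fourfold rise occurring in only 60% of the cells at once would appear as 2.8-fold. Two-hour sampling could also blunt a brief mitotic event. Neither should erase a substantial change lasting several hours, and cyclin B and phospho-H3 will show how well each release worked.

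The CMV promoter would matter if you were inferring endogenous Usp44 regulation, since it replaces native transcriptional control and may give much higher expression. But you are asking about the tagged protein in these same cells, which use that promoter during normal growth too. Any drug effect on it falls under the comparison between methods.

I would expect the profile to be a good guide to the direction and cycle phase of HA-Usp44 changes during normal growth, with somewhat flattened peaks and timing resolved to roughly two to four hours. Go ahead as planned, align the two series by their markers rather than hours since release, and rely on the features they share. Treat anything confined to an arrested sample or the first recovery point as provisional.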